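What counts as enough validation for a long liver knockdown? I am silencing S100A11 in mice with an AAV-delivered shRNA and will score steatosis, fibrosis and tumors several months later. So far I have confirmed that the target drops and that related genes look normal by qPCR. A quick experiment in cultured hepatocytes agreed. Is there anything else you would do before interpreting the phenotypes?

Run western blots for S100A10 as well as S100A11 on the treated and control-vector livers themselves. Extended S100A11 knockdown can remove part of the S100A10 protein without lowering its transcript, and a few days in culture may show nothing.

Use paralog-specific antibodies on roughly eight mice per group, at about one month and again at the endpoint. Run RT-qPCR on the same tissue and express normalized values relative to controls. A fall in protein alone points to post-transcriptional loss, whereas a fall in both suggests cross-targeting or transcriptional regulation.

This matters because fatty livers short of S100A10 develop less fibrosis but more tumors. Your antifibrotic effect could look too large, and real tumor protection could be hidden.

If the protein drops, add mice with only S100A10 knocked down, ideally to the same extent. Reports conflict on whether this raises or lowers liver fat, and the secondary loss may not occur everywhere, so check both in your model. Test attribution with S100A10 restoration and a second hairpin. Until then, describe your findings as treatment effects.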